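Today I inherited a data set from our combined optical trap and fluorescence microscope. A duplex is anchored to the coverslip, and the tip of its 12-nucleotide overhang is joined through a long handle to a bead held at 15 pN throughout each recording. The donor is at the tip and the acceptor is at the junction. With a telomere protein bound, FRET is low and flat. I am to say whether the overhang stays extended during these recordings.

My first thought is whether the tip could be visiting the duplex somewhere my acceptor cannot see. That is a real risk with a free overhang, and I would address it by comparing acceptors at the junction and about four and eight base pairs inside.

But this tip is being pulled away from the duplex. Bringing it back by even 4 nm against 15 pN would cost 60 pN·nm, about fifteen times the thermal energy. Spontaneous looping is effectively suppressed, and any lasting loop would also move the bead. I have no reason to order more constructs.

I will do the normal analysis. I will confirm that the force held steady, drop frames after either dye bleaches, correct the intensities, and compare the bound level with bare DNA at the same force. Then I will look through individual traces alongside bead position. If both are flat, I will report that the bound overhang remains extended at 15 pN, within our time resolution. That conclusion applies to the overhang under tension.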